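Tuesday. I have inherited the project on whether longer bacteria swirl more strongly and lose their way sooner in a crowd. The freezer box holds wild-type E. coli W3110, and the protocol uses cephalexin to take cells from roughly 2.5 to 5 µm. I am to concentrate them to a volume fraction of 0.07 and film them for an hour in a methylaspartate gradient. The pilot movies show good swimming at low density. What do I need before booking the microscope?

These velocity maps will come from packed cells bumping into each other for an hour, and anything that joins neighbors can register as coordinated motion. That worries me, because lengthening E. coli with cephalexin can greatly increase clumping through Antigen 43. The pilot involved too few encounters to show it. Dividing by a dilute baseline would leave it in, too.

So my first booking is for looking at treated and untreated suspensions after an hour at 0.07. If neither clumps, I keep the wild type. If Antigen 43 is holding cells together, both arms move into Δflu. I will need to show that the deletion leaves untreated swirling and chemotaxis much as they were, and that the long mutants swim well and stay apart. I cannot correct for clumps afterward, since even the direction of their effect is uncertain.

Only then will I compare lengths at equal volume fraction and chamber height. I should also drop my hunch that longer means more swirling. Without adhesion, it may mean less, or no change in thin chambers.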